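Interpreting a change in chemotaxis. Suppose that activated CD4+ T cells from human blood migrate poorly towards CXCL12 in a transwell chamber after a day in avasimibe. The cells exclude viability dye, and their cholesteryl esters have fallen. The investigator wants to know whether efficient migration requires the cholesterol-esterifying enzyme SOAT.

Healthy cells with fewer esters show only that the drug reached its intended target. In these lymphocytes, avasimibe also reduces glucosylceramide synthase (GCS) activity. The plasma membrane gains ceramide and loses about as much hexosylceramide as with the GCS inhibitor D-PDMP, so the whole defect could be unrelated to SOAT. The evidence is narrow and does not cover migration, so test it directly.

1. Quantify cholesteryl esters, free cholesterol, and plasma membrane ceramide and hexosylceramide.
2. For every donor, divide the treated hexosylceramide/ceramide ratio by the vehicle ratio. Values consistently under one suggest reduced GCS activity, even without a ceramide rise.
3. Run transwells in parallel with vehicle, avasimibe, pactimibe (which inhibits SOAT but spares GCS) and eliglustat (which selectively inhibits GCS). Use non-toxic doses, matching the SOAT inhibitors for ester loss.

Favour GCS if only eliglustat mimics avasimibe, and SOAT if only pactimibe does so while leaving sphingolipids intact. If both do, both pathways may matter. D-PDMP cannot replace eliglustat, since its side effects can include slower growth and lysosomal cholesterol accumulation.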